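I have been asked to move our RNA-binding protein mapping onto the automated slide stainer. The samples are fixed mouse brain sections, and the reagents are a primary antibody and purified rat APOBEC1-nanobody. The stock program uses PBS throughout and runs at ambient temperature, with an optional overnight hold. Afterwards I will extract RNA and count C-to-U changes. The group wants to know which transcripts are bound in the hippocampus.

A quick run could wrongly suggest that nothing is bound. I should expect either 75 mM NaCl or 25 °C to suppress editing below Sanger detection, and even favourable conditions give only about 25%.

I can exploit that reversible inhibition by binding and washing in ice-cold PBS. Then I need two cold rinses in buffer containing about 20 mM NaCl, followed by a night in it at 37 °C, off the instrument if necessary.

Other groups' findings vary, so I'll first check our fusion on test RNA across 20–150 mM at both temperatures.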